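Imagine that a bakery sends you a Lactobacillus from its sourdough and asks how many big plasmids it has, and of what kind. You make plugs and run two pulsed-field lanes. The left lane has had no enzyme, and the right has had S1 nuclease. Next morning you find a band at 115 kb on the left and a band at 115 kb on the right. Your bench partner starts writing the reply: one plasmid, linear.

That reply makes two claims, and each needs its own test.

Take the number first. Picture a linear plasmid and a circle, both about 115 kb. On the left, the linear one runs while the circle can stay stuck in the well. On the right, S1 has opened the circle, and they travel together. You see one band per lane. Even proving the left band linear would not rule this out. We don't know how often it happens, so check your own strain.

Sequence it, follow up every contig you cannot place, and make a Southern probe that recognizes each candidate replicon alone. Then transfer both lanes, and please don't trim off the wells! The migrating plasmid's probe marks the band on both sides. A stuck circle's probe marks the well on the left and the band on the right.

Now take the shape. Some circles band without S1, so pick an enzyme that cuts once, well away from the predicted ends. Do you get one 115 kb piece? It was a circle. Do you get two smaller pieces adding up to 115? It was linear. Until then, tell the bakery "at least one plasmid, possibly linear."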